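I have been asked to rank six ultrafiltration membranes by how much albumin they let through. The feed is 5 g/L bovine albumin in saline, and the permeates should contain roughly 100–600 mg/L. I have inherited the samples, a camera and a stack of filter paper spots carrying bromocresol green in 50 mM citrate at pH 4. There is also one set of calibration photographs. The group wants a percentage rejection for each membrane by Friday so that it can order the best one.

What catches my eye is a solution-assay pH being used for dye dried on paper. It gives a yellow blank, but the slope may be two or three times shallower than it could be. Rejection is 100 × (1 − permeate concentration/feed concentration), and my concentration error is roughly the colour noise divided by that slope. Similar membranes could therefore swap places by chance.

Before using any permeate, I will prepare spots with 2.5 mM dye in 10 mM citrate at pH 5. I am weakening the buffer because 50 mM could itself cost about a third of the slope. Evidence for these settings is limited, so I will run pH 4, 5 and 6 together in triplicate and measure red intensity after 15 minutes. I will choose on slope, linearity over my range and detection limit (3.3 intercept standard deviations divided by the absolute slope), however green the blank looks.

Then I will try neighbouring buffer strengths, check spiked permeate against saline standards and dilute the feed into range. Only then will I rank the membranes.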